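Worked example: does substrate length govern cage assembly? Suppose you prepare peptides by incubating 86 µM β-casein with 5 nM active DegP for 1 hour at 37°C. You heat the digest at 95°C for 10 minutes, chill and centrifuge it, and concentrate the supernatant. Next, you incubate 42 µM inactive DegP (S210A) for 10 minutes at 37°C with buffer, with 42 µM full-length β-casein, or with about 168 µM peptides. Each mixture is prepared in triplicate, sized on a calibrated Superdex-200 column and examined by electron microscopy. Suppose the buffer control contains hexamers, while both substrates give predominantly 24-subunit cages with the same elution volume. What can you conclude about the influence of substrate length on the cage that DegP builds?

You cannot yet conclude that cage size is independent of substrate length, because the peptide preparation probably still contains intact casein and long fragments.

The digest has about 17,000 casein molecules per DegP subunit. Cutting each just once within an hour would take nearly five cleavages per second per subunit, and making short peptides would take several times that. DegP is a fairly slow protease, so complete digestion is unlikely. Heating will not remove the leftovers either. β-Casein has little folded structure and largely stays soluble at 95°C, so it remains in the supernatant and is concentrated along with the peptides.

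Both mixtures could therefore form 24-subunit cages because both contain long substrate. The buffer control shows that assembly needs something in the added material, but neither the column nor the microscopy identifies it.

Digest with more enzyme for longer, isolate the short peptides by ultrafiltration or chromatography, and check their size by SDS-PAGE and mass spectrometry. If these, or defined synthetic peptides, still give 24-mers, long substrate is unnecessary for that cage.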